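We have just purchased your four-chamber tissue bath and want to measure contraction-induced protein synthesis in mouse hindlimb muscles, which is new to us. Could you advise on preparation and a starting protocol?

Start with EDL, which is thin enough to oxygenate well, using the opposite leg as an unstimulated control. Tie both tendons with silk, avoid stretching, and mount in high-glucose DMEM at 30°C under 95% O2/5% CO2. Krebs-Henseleit buffer with 10 mM glucose and plasma-level amino acids suits signaling, but with stretch, phospho-S6K can rise in supplemented Krebs while synthesis stays flat. Contraction may differ, so confirm in your pilot that labeling itself increases.

Set optimal length using twitches and equilibrate for 30 minutes. Try ten sets of six 3-second contractions (100 Hz, supramaximal 0.2 to 0.5 ms pulses), resting 10 seconds between contractions and one minute between sets.

Synthesis is suppressed during contraction, so pilot recoveries of one and three hours, adding 1 µM puromycin for the final 30 minutes. Blot dry, snap-freeze, and immunoblot for puromycin and phospho-S6K (Thr389).

Practice until tetanic force is reproducible, since dissection damage causes most early failures. Soleus is better if fatigue is limiting.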